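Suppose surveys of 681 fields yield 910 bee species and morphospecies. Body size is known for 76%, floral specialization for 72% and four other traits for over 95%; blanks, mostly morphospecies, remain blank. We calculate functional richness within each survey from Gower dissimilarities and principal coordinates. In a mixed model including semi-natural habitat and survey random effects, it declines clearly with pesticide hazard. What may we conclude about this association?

The first thing I would consider is whether the blanks could create the trend. Gower dissimilarity compares each pair using the traits known for both, so incomplete species stay in the analysis, although their positions in the ordination are less certain. Functional richness is sensitive to extreme positions, so some fields' values could shift. To manufacture a clear decline, though, those errors would have to track pesticide hazard within surveys and push in a consistent direction. Four of your six traits are nearly complete, the other two are known for about three quarters of taxa, and identification practice is likely to vary mainly between surveys, which your model accommodates. Added noise is more likely than a false gradient. Repeating the calculation with the four well-covered traits would show how much the result depends on the other two.

The other issue is what the metric means. Functional richness tends to rise with species number, because additional species can extend the occupied trait space. If high-hazard fields have fewer species, that could account for much of the decline. The contraction would still be real, but you would need a null model holding species richness constant to claim that particular trait combinations are lost disproportionately.

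You can conclude that, within these surveys, fields with higher pesticide hazard have sampled bee communities spanning a narrower range of the measured traits, after accounting for semi-natural habitat. The missing values are unlikely to overturn that association. It is consistent with pesticides reducing functional diversity, although this observational model does not by itself establish causation, selective loss of traits or reduced pollination.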